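A strong recycling signal in well-fed cells might suggest that their food has run out. But if they have received bafilomycin, a drug used to measure that recycling, the drug itself can raise the signal, probably through reactive oxygen. Against this baseline, real starvation looks unimpressive.

A fluorescent sensor can similarly mislead biologists watching bacteria gather inside squid. A strain that normally makes large clusters makes small, scattered ones when carrying it, possibly because it produces so much sensor. Both tools distort a comparison despite being given to every group.

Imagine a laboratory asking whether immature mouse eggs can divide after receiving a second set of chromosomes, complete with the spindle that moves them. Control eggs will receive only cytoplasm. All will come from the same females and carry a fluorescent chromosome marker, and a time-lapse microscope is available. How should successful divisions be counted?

A fluorescence movie, like the drug or the sensor, is an intervention whose cost can vary between groups. The eggs with added chromosomes may be the counterpart of the susceptible strain, perhaps because they hold more labelled material for light to damage, although that is untested. A failure under the microscope would then be mistaken for an inability to divide.

The laboratory should film only half of each group and leave the rest in the incubator. At a common time, it should count polar bodies, the small cells shed at division, and check chromosome separation in fixed preparations. Struggling filmed controls make this more pressing, but thriving ones don't replace it. Only a shortfall among the unfilmed eggs should be blamed on the transfer itself.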